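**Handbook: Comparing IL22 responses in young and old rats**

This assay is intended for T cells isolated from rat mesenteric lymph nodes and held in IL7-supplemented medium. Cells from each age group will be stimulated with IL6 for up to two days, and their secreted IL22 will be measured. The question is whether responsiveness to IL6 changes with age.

A baseline well can only reveal what the medium does in the absence of the stimulus. In mouse EL4 T cells, IL7 yields no IL22 alone yet raises the amount induced by IL6, so its contribution remains after baseline subtraction. It has yet to be established whether that carries over to rat T cells. Run these steps in both age groups before attributing a difference to IL6.

1. Wash each preparation into IL7-free medium, because leftover IL7 would blur the comparison.
2. Divide it among four treatments: vehicle, the holding dose of IL7, IL6 at 10 ng/ml, and IL6 plus IL7. All four are needed to measure the IL6 effect in each background.
3. Set up a positive control for IL22 induction in both backgrounds, so that you can recognize cells that have stopped responding altogether.
4. Collect supernatants and count live cells at 24 and 48 hours. Survival may differ with age as well as with medium.
5. Quantify rat IL22 by ELISA within the range of its standard curve, since a nonlinear readout can create a false appearance of synergy.
6. Express IL22 per live cell. Subtract vehicle from IL6, and separately subtract IL7 from the combination. The gap between these two effects is the key result, as it shows whether IL7 changes the response.
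7. If there is a gap, try removing IL7 by washing and returning it to one arm in future runs. Watch viability, because this remedy is unproven and its toll on the cells is uncertain.
8. Match the age comparison to the outcome. Where healthy cells give equal effects, keep that IL7 dose throughout and subtract per-cell baselines. Where IL7 enlarges the effect, compare ages separately in each arm. If either group survives poorly without IL7, keep it for both and report the age comparison as conditional on IL7.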